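When does a lack of response say more about the dish than about its occupants? Fruit fly larvae abandon yeast contaminated with Erwinia bacteria if it lies on nutrient agar, but remain if it lies on plain agar. Yeast alone is not enough, probably because the bacteria need fresh nourishment before they produce anything repellent.

Retinal pigment cells moved into clear buffer for imaging behave comparably. Red light increases their nitric oxide signal when pyruvate is supplied, but has no detectable effect without fuel, possibly because respiration is undersupplied. In both settings, a pared-down environment conceals something that the cells can do.

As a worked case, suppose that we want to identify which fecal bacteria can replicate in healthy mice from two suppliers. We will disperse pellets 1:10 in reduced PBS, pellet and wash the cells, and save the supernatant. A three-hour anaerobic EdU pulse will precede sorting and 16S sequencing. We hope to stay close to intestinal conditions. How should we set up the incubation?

The open decision is what cells will live on while their activity is recorded. If that supply is inadequate, the assay reports the limits of the supply. The saved supernatant is the natural candidate, but like the yeast paste it only looks sufficient. On its own it yields essentially no labeled cells, probably because it cannot fuel replication, and both communities would appear inert.

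The remedy has to be known from this system, since the retinal example gives no grounds for trusting pyruvate here. Combine the supernatant 1:1 with autoclaved, reduced BHI containing hemin, which retains fecal material while labeling comparably to pure broth. Dilute washed cells 1:10 into it, add 20 µM EdU, and incubate at 37°C. Include pure-broth and no-EdU controls. Report any difference between suppliers as a difference in replication potential in this mixture.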